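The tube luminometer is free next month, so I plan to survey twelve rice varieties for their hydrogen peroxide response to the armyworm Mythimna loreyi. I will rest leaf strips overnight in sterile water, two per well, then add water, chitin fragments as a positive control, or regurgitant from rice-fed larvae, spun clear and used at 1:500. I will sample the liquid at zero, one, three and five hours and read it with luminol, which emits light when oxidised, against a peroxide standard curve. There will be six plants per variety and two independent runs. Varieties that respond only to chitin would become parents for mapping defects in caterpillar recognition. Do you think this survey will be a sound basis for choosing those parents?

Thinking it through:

Cutting the strips will itself release peroxide, but the overnight rest should let that subside, and the water wells carry the same wounds. Varieties will also differ in leaf thickness and antioxidant capacity. Since we compare each with its own water and chitin wells, across six plants and two runs, those differences should be manageable.

The regurgitant is harder to account for, because it brings its own chemistry into just one treatment. It is gut fluid mixed with chewed rice and microbes, and can contain catalase, peroxidases and phenolics, which remain after spinning. None of this is added to the chitin wells or the standards. Would 1:500 dilute it away? A reductant at one millimolar would fall to two micromolar, enough to dim a weak signal, although it would eventually be used up. Enzymes keep working. Catalase clears peroxide with a rate constant near ten million per molar per second, so even a hypothetical ten nanomolar in neat fluid, diluted to twenty picomolar, would halve the peroxide roughly every hour. Our incubation lasts up to five.

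A variety that recognises the caterpillar normally but makes a modest burst could therefore look blank with regurgitant and positive with chitin, which is exactly the pattern we intend to select. Repeating the run would repeat the bias. The zero-hour reading could expose light produced by the regurgitant itself, but it cannot reveal destruction of peroxide that the leaves have yet to make.

As it stands, we should not choose parents from this survey. Scavenging is a credible risk, though its size in this regurgitant is uncertain. Before next month, we should incubate leaf-free water and 1:500 regurgitant, with and without a realistic peroxide spike, and read them at all four times. If recovery or background differs, we should run the survey with a heated or fractionated preparation that passes this test and still stimulates a responsive variety. Chitin-only varieties would then be reasonable candidates for mapping.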